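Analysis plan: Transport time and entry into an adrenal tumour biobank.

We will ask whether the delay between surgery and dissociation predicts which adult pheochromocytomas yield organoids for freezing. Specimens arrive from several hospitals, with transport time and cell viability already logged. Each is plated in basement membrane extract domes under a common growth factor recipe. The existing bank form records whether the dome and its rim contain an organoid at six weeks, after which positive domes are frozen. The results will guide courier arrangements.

The outcome will be redefined before transport time is analysed. Organoids can develop well beyond the rim from around day 14, while an internal cell network contracts into a dense cluster. The existing form could therefore fail productive specimens and pass those containing only that cluster.

Success will mean at least one new organoid anywhere in the well, above a common size threshold and absent at plating. Dense clusters will never qualify. Scoring will use baseline and weekly 4× scans of the complete floor and dome depth, with location recorded. Follow-up will last at least nine weeks to accommodate slow donors.

Staff will feed manually from clear areas and inspect removed medium. They will bank organoids from retained medium and floor rinses before dissolving domes, label clusters separately, and confirm collection by rescanning.

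We will then relate success to delay, treating each tumour as one observation. Records covering only dome and rim will count as undetermined.

Support for this pattern is narrow, so we will check it across genotypes. Recovery after freezing is unproven and will need a test thaw.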